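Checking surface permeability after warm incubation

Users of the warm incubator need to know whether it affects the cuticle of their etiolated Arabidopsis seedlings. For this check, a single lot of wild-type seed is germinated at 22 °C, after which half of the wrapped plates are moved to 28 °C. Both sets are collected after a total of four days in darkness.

1. Use the seedlings as they are. Full-sized, immature embryos are needed when the question concerns the barrier built in the seed, because seedling leaks may originate later. Here the temperatures differ only after germination, so that ambiguity is absent.
2. Flood both sets with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20 for exactly one minute, so that exposure is equal.
3. Rinse gently, because wounds admit dye.
4. Compare staining between temperatures. Bluer seedlings indicate a more permeable barrier after germination.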